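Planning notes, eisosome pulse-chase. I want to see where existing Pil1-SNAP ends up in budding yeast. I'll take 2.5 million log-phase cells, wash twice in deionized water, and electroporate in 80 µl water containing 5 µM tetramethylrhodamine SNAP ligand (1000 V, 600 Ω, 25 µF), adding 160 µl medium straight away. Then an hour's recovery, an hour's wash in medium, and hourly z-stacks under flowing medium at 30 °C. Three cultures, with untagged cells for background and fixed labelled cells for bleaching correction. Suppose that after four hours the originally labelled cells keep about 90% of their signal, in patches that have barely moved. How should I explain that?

I start from what Pil1 normally does. It assembles with Lsp1 into a scaffold along plasma membrane furrows, which are long-lived and nearly immobile. Because growth is directed into the bud, the mother keeps her cortex while the bud builds new eisosomes, largely from new protein. The SNAP label is covalent, so it should follow the old protein.

Could the pulse have left me watching dead or arrested cells? Heavily permeabilized cells might label brightly and then sit unchanged. But these settings give a time constant of at most about 15 ms, broadly in the range yeast survive during transformation, and their walls protect them in water. Some will die, but to explain the result, casualties would have to make up most of the cells I track. Four hours at 30 °C allows roughly two divisions, so budding in my existing stacks will identify the healthy ones. Any brief osmotic disturbance of the furrows should have settled during the two hours before imaging.

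I also wonder whether leftover ligand could label new Pil1 and disguise turnover. That would need a substantial free pool to persist through recovery, an hour's wash and continuous flow. Yeast export these dyes efficiently, which is part of why I need electroporation, so I expect little continued labelling. It would also show up as brightly labelled patches in successive daughters.

So I would read the result as stable eisosomes retained by the mother cell, with little degradation of existing Pil1 or transfer to daughters over four hours. I expect bright mothers with an almost unchanged pattern and much dimmer buds. The missing 10% or so, after bleaching correction, could reflect modest transfer of soluble Pil1, slow turnover or measurement error. I would stop short of saying that individual subunits never exchange, since Pil1 could leave and rejoin patches within the mother without changing her total signal.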